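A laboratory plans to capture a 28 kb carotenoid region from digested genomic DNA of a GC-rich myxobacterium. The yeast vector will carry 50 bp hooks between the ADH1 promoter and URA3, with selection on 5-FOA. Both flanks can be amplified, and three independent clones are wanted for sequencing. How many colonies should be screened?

A screening calculation assumes that correct clones arise at all. That is uncertain wherever the element that recovers the target has been shrunk to fit inside the element that removes background. Selection can discard failures, but it cannot create successes.

These hooks must share about 130 bp. In Streptomyces, such hooks may give no captures, probably because they recombine poorly. A myxobacterium might behave likewise, in which case any calculated number would promise too much.

Redesign before counting. Only the space between promoter and gene is limited, so place arms of about 1 kb on either side of the complete cassette, and linearize at a unique site just ahead of URA3. Reclosed vectors remain sensitive to 5-FOA. Since yield cannot be predicted, test a first dozen colonies, or all if there are fewer, by PCR at both ends and the middle, and size further screening from that fraction.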